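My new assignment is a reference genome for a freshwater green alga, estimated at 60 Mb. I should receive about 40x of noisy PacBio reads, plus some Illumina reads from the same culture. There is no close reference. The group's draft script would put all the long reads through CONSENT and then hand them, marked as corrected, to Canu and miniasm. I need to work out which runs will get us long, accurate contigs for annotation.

The line I most need to change is the one feeding Canu. Replacing its correction with CONSENT is known to cut NGA50 by over a factor of ten in real Arabidopsis and simulated worm reads, with about a third of the plant assembly going missing. My alga is a different organism, but the read type and depth match, so I will start Canu from raw reads. I would keep that default with another external corrector too, although harm from those is unproven.

First, I will preserve the raw file and launch Canu on it with `genomeSize=60m`, allowing correction, trimming and assembly all to run.

Second, miniasm needs a separate decision. Correcting beforehand often fragments its Arabidopsis assemblies, while in yeast the direction depends on the corrector. I will make one assembly from the CONSENT reads and another from raw reads, finding overlaps with minimap2 in each case.

Third, I will map the long reads back to the raw miniasm assembly and polish with Racon. Miniasm leaves read errors in place, so without this step I could end up with impressive contigs full of broken genes.

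Fourth, I will add up each assembly twice, once with all contigs and once with only those longer than 50 kb. If either sum is far below 60 Mb after CONSENT, I will move to the raw route before touching parameters. Reaching 60 Mb only rules out a gross failure, because all the sequence can be present in much smaller pieces.

Fifth, I will compare the finished pipelines. NGA50 needs a reference, so I will use NG50, the contig length at which a longest-first running total reaches 30 Mb, and inspect read alignments for bad joins. The Illumina reads will give me an independent estimate of base accuracy.

The most contiguous assembly that is near full length and accurate enough for gene prediction will go to annotation.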